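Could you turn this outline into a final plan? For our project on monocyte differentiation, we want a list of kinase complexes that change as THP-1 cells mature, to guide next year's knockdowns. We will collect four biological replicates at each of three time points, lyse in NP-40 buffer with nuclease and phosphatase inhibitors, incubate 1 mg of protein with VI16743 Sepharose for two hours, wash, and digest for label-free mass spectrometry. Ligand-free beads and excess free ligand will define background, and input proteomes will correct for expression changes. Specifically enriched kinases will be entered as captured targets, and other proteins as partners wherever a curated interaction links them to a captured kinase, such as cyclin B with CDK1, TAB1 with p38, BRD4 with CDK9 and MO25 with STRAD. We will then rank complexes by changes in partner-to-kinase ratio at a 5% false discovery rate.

Your controls cover the usual sources of false change. Ligand-free beads identify proteins that stick to Sepharose, nuclease limits bridging through chromatin, and input proteomes will expose shifts that merely follow expression, such as cyclin B falling as the cells stop dividing. Four replicates should be adequate for the large changes worth a knockdown. Weak complexes may dissociate during washing, but that mainly shortens your list.

The weaker step is assuming that a specifically enriched non-kinase arrived on a kinase. Free VI16743 displaces both a kinase with its passengers and any protein that binds the ligand directly, so the two look identical in your controls. A curated interaction shows that a pair can associate, but cannot tell you why both are on these beads.

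I see little reason to worry about cyclin B, TAB1 or MO25, which have no obvious pocket for such a compound. BRD4 is different, because its bromodomains can accommodate the flat heterocycles used in ATP-competitive inhibitors. I do not know whether VI16743 binds there, but the dense ligand on a resin could make even modest affinity sufficient. The BRD4-to-CDK9 ratio would then compare two independent captures. It could shift reproducibly as maturation alters BRD4's availability, survive input correction and pass your false discovery threshold without any change in the complex.

Run the experiment as outlined, adding a pulldown from each lysate preincubated with about 10 µM JQ1 to occupy the BET bromodomains, with solvent matched across samples. BRD4 carried by CDK9 should largely remain, since that contact relies mainly on its C-terminal region. If BRD4 disappears while CDK9 recovery holds, list it as a probable direct binder and drop the pair from the ranking. If a specifically enriched fraction remains, calculate its ratio from the JQ1 samples before choosing knockdowns.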